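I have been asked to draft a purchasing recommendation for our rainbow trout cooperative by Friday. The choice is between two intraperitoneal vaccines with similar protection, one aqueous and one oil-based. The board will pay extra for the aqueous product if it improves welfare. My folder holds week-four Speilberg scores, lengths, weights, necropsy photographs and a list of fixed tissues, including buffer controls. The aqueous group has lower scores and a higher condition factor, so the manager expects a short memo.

What catches my eye is that an oil-free product in trout is winning on an adhesion scale. Pigment does not register until Speilberg grade 5, although these fish can have it with entirely free organs. Their plumpness is ambiguous too, because abdominal fluid raises K = 100 × weight (g) / fork length (cm)³. I cannot price a welfare benefit yet.

First I will have the photographs coded, then give each fish two independent grades, one for pigment and one for adhesions: 0 for none, 1 for single, 2 for moderate and 3 for extensive. Wherever the fat below the injection site is hidden, I will mark it unassessed. I will compare groups by Kruskal–Wallis and Dunn's tests and list affected/examined counts.

Next I will ask whether anyone recorded distension or fluid, and send the tissues, controls included, for hematoxylin and eosin and for martius scarlet blue to reveal fibrin.

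Friday's memo can claim milder adhesions at four weeks. I will request a later sampling, since the ranking could shift, and explain that the welfare cost of small pigment spots is unknown.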